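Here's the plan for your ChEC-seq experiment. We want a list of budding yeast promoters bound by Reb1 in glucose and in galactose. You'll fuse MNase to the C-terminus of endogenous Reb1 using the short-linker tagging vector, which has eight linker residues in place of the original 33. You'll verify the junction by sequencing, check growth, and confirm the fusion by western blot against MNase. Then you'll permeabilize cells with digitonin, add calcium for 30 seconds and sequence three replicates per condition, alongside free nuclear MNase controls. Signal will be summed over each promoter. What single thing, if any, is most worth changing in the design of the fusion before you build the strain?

The unusual feature is the eight-residue linker, so I need to work out whether it could cost me any promoters. First the fusion has to fold, enter the nucleus and bind DNA. Reb1's DNA-binding region lies toward its C-terminus, so a closely attached nuclease could conceivably interfere. But Reb1 is essential and I am tagging the endogenous copy, so serious impairment should show up in the growth check. Sequencing covers the reading frame, and the western will reveal substantial clipping that releases free MNase. Since I am blotting against MNase itself, I don't depend on an epitope in the linker.

Next, calcium activates the enzyme, which must reach exposed DNA. Eight residues extend to nearly 3 nm, before counting any flexibility in Reb1's own tail. A shorter tether could narrow the cutting window or favor one side of the motif. That would matter if I were interpreting cleavage at base-pair resolution, but Reb1 usually sits in nucleosome-depleted regions with accessible DNA beside it. Moving a cut by several bases leaves it within the same promoter, and I am summing over that promoter anyway. A longer linker would give more reach without any clear improvement to the list.

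The cut DNA then has to become a library. Recovering short fragments requires nearby cuts, so weak sites may be underrepresented, but that is true with either linker. Unbound fusion can also cut open promoters, and accessibility will change between glucose and galactose. The brief digestion limits this background, and free nuclear MNase in each condition gives me the comparison I need. Three replicates will show which calls are reproducible. The same fusion is used in both sugars, so its geometry is unlikely to create a difference between them.

I see little risk that the short linker will distort a promoter-level list, and the planned checks cover the plausible ways the fusion could fail. I would change nothing and build the strain as designed.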